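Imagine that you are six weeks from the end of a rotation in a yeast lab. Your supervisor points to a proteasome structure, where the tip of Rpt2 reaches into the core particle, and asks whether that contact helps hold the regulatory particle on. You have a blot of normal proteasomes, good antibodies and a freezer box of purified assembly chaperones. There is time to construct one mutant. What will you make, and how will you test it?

Many of you will clip off one residue, reasoning that the terminal carboxylate will then be out of place. For Rpt3 or Rpt5, you would get away with it. For Rpt2, you would see no dissociation and might write off a useful contact. So take off three, the entire HbYX motif. Will there be anything left to study? Yes, the cells live, and they contain enough 26S. The gentler mutation only buys you an ambiguous answer.

Now take Nas6 out of that box, because it dissociates weakened proteasomes and leaves normal ones alone. Lyse both mutant and parent with 1 mM ATP and 5 mM magnesium chloride. Give each 0, 0.1 and 1 µM Nas6, run native gels and blot for both particles. Against the untreated lane, you want the doubly capped band fading as free regulatory particle builds up.

Even now, Rpt2 gives the smallest response of the three tails, so be ready to raise the dose toward 10 µM. That ranking is qualitative, and you can check it by running a borrowed Rpt3 mutant alongside.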